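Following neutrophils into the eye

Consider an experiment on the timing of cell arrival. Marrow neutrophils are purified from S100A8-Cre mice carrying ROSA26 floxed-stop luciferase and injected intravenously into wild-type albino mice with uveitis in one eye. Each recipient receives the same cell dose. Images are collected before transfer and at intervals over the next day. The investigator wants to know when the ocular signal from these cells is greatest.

Tissue can produce reporter background only if it contains active luciferase. In a mouse bred to carry both driver and reporter, tissue around the eye may glow strongly and vary between sessions. S100A8-Cre can then fail to reveal even a heavily neutrophilic eye. On limited evidence, LysM-Cre is preferred for such animals, with the difference between eyes divided by flux from the head fur.

Here the recipients are wild type. Their skin and resident leukocytes have no luciferase gene, so all reporter light comes from transferred cells. The S100A8-Cre donors can be kept, and ordinary background-subtracted flux is appropriate. Dividing by nearly dark fur would only add noise.

1. Check the purity and viability of the donor preparation, and confirm that an aliquot emits light with luciferin.
2. At each session, give the same luciferin dose per body weight and wait the same interval. Space sessions so that the previous dose has faded.
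3. Anesthetize the mouse, dilate its pupils and position it consistently. Expose long enough to exceed camera noise without saturation.
4. Measure photons per second in a region of fixed size over each eye.
5. Subtract that region's pre-transfer reading: net flux = measured flux − pre-transfer flux.
6. Plot net flux against time for each mouse, showing the fellow eye as a control. Report the time of the maximum and its spread among animals.
7. Confirm uveitis by optical coherence tomography, and verify donor-derived signal in excised eyes at the end.

Transferred neutrophils also collect in the lungs, liver and spleen, so cover the trunk if its light intrudes. The resulting curve is a relative measure of viable donor cells in the eye region. It does not give cell counts or distinguish cells inside the globe from those just beside it.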